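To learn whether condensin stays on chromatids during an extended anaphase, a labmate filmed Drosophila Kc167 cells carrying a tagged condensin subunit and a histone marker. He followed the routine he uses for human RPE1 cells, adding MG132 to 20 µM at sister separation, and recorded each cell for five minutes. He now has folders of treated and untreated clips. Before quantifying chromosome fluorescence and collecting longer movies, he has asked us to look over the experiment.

These clips cannot establish that anaphase was extended, and the drug may not yet have been acting. RPE1 cells respond quickly enough for dosing at onset or 1–2 minutes beforehand. In Drosophila S2 cells, the same routine gives normal exit, and the cells that arrest are those entering anaphase about 30–60 minutes after addition. Slow uptake is the likely explanation, although it is untested. That interval comes from a small number of S2 cells at one dose, so it is only a starting guess for Kc167.

He should establish the timing as follows.

1. He should register many metaphase cells in drug-free medium, with no preference for those on the verge of separating, and take a baseline image of each.
2. Without waiting for anaphase, he should add MG132 to 20 µM, log the time and keep the drug present.
3. He should image all positions at intervals of about five minutes for at least two hours. Some early exits and some metaphase arrests are to be expected.
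4. He should classify complete movies, because an arrested anaphase can later resemble metaphase. Success means that sisters separate and remain condensed, with no nuclear reformation, long after untreated cells have finished.
5. He should graph each fate against lead time, which is onset time minus addition time. The useful interval lies after the normal exits and before cells cease to enter anaphase.
6. In later sessions, he should dose a cohort and retain cells within that interval, filming them faster if needed. He should return to dosing at onset only if the interval lies near zero.
7. To verify the state, he should give one dish 10 µM RO-3306 after 30–60 minutes of arrest. Inhibiting Cdk1 should cause nearly immediate exit.

He can then quantify condensin in confirmed arrests. Untreated anaphases remain an essential comparison, because persistent Cdk1 activity may itself affect condensin binding.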